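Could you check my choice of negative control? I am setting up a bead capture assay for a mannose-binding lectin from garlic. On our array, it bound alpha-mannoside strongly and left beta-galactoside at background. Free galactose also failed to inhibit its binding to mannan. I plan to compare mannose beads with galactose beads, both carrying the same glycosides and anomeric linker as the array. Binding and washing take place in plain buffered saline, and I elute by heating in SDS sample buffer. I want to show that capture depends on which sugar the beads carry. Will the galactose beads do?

Yes, go ahead with them. Negative array and competition results can mislead when someone uses them to declare a dissolved sugar inert. A separate pocket that buries the anomeric hydroxyl would reject the printed sugar and leave reporter binding untouched, so that claim needs a direct measurement in solution.

Your galactose, however, is attached through its anomeric carbon, just as it was on the array, and none of your buffers contains free sugar. Even if such a pocket existed, the beads could not engage it. The array tested the form you will use, so calorimetry would add nothing to this decision.

1. Prepare both kinds of bead from one batch of support, at similar sugar densities. Make a third set carrying only the capped linker.
2. Block all three identically, then wash and equilibrate them in your saline.
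3. Confirm that the galactose coupling worked by capturing a known beta-galactoside-binding lectin on a spare aliquot.
4. Add equal amounts of garlic lectin to equal bead volumes, saving some input. Mix for the same time at the same temperature. An hour in the cold is a reasonable start.
5. Collect the unbound fractions, wash every sample the same way, and elute in equal volumes of sample buffer.
6. Run the input, unbound and eluted fractions on a gel, and quantify the bands within the stain's linear range. Calculate capture as the amount eluted divided by the amount added, and repeat with independent bead preparations.
7. Compare the three sets. Capture on mannose well above both controls supports your conclusion. If both controls retain much protein, improve the blocking and washing.

If the comparison holds, report that the lectin is captured by the immobilised mannoside and not detectably by the immobilised galactoside.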